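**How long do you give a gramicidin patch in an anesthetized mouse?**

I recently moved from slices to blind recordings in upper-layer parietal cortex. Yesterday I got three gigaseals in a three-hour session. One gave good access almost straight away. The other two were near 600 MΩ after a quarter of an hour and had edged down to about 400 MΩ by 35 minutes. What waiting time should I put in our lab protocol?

Most people would first try waiting a full hour, since the resistance is still falling and slice protocols allow it. Here that mostly costs you cells. With warm, newly mixed gramicidin at 80 μg/mL, good patches open in roughly 10 minutes, and the ones left above 100 MΩ reportedly never turn into recordings. **Write down 10 minutes.** Yesterday, that would have freed 50 minutes for more seals.

The short wait assumes the right solution. Use 141 mM KCl, 9 mM NaCl and 10 mM HEPES, warmed to 37 °C just before you patch. Bring it to 80 μg/mL with 4 mg/mL gramicidin stock in DMSO, give it 40 seconds on the vortexer and 20 in the sonicator, then back-fill.

Count from the gigaseal and check a −10 mV step every 30–60 seconds. Series resistance (Rs) in MΩ is 10 over the transient's height in nA. Work it out from the measured peak and from an exponential fit extended to the start of the step, and average the two. When Rs levels out below 100 MΩ, go ahead. When time runs out with Rs above that, swap pipettes, even if it is inching downward.

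Don't distrust your quick cell just for being quick. Look at its GABA-A reversal, which should be somewhere around −80 mV under urethane. A torn patch lets chloride in and sends it suddenly and lastingly toward zero, as intentional break-in at the end should. Online compensation can promote tearing, so leave it off and correct later with Vm = Vcommand − 0.9 × I × Rs.

This is one lab's rule of thumb, and weaker solution, a drug-free tip, cool cortex or different cell types could be slower. Graph your first attempts, including the duds. If most stall, remix. If the good ones barely make it, follow a few others longer and move the deadline only if that produces usable recordings.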